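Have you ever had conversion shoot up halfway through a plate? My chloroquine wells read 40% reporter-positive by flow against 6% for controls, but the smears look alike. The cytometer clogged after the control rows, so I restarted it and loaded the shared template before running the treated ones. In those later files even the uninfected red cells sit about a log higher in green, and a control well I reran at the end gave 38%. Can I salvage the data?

You can probably salvage it, but that jump is almost certainly an instrument artefact. Uninfected cells can't convert, and your control reading 38% against 40% for treated wells suggests little or no chloroquine effect. Most likely the template loaded a higher green detector voltage or gain, pushing negative cells across your gate.

1. Compare the settings stored in an early and a late FCS file, including voltages, thresholds and compensation. Compensation can usually be corrected afterwards, whereas a voltage change needs new gates. If everything matches, suspect residue or disturbed flow from the clog, and plot green against time to exclude unstable stretches.

2. If any sample remains, rerun controls and treated wells together after cleaning and bead QC. That is the best fix, although live samples will have aged and may express more reporter.

3. Otherwise, gate the two batches separately. Select single, infected cells, checking that the scatter and DNA gates still fit, then set the green cutoff relative to each file's uninfected cells, for example at a fixed multiple of their median. Choose that multiple from the early controls before looking at treated wells.

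4. Test the rule on the control you ran twice. If the late file returns to about 6%, with a similar parasitaemia and a distinct positive population, apply it to the treated wells. Bright positives going off scale can still be counted, but don't compare intensities between batches.

5. If that control won't come back into line, or positives and negatives have merged, repeat the experiment. Smears can support the result, but won't reliably identify the earliest gametocytes.

Because treatment and settings changed together, record the regating and confirm any small difference in a fresh run. Next time, save your own template with its instrument settings, spread controls across the plate, and include a nonfluorescent parental line. After any restart, rerun one control before carrying on.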